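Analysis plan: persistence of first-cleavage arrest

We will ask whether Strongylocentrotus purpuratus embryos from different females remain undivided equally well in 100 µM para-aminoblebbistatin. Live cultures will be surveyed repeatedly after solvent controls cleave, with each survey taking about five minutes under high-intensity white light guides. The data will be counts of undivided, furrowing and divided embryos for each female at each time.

Primary counts will come from fresh aliquots of cultures kept dark. Intense white fiber-optic light for 5–7 minutes restarts constriction without washout and can allow division, so repeated surveys could make release look like poor arrest.

Because gentler lighting is not known to be harmless, we will first compare aliquots under reduced counting light with dark aliquots at the same temperature, monitoring lamp heating. Both will be scored together after controls divide, with escape defined as pronounced furrowing or division. We will adopt only lighting under which neither group escapes.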